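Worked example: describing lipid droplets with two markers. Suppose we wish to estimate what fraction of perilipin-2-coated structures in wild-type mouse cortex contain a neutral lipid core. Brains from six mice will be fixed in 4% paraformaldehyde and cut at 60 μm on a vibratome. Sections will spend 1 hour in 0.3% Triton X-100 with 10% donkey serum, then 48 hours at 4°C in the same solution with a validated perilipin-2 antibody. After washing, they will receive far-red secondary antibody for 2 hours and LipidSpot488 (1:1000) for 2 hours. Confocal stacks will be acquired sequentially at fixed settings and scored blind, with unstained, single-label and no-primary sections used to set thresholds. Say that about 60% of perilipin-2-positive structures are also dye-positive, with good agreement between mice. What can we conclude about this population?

The obvious reading is that about 60% of the structures are droplets with a neutral lipid core, while the other 40% are perilipin-2 coats or aggregates without one. That requires the cores to have survived until the dye arrived.

Here the sections first spend about 49 hours in 0.3% Triton X-100, roughly twenty times its critical micelle concentration. Paraformaldehyde crosslinks proteins but does not fix triglycerides or cholesteryl esters. The detergent can therefore extract a core while leaving some of its crosslinked coat behind. Cold incubation slows this, but two days is ample opportunity, and small droplets need lose little to fall below threshold. A real droplet would then score as perilipin-2-positive and dye-negative.

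The controls establish background and bleed-through, but cannot reveal lipid that has been washed away. Agreement between mice does not help, because every section receives the same treatment. Triton can also strip some perilipin-2, changing which structures are counted at all.

To measure the loss, we should compare dye-positive puncta in adjacent sections with and without Triton, then repeat the double stain using mild saponin or digitonin permeabilization, confirming antibody penetration.

What holds is that about 60% of the detected structures retain detectable neutral lipid after this processing. The fraction in the original tissue may be considerably higher, and the remaining 40% cannot be called a coreless population.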